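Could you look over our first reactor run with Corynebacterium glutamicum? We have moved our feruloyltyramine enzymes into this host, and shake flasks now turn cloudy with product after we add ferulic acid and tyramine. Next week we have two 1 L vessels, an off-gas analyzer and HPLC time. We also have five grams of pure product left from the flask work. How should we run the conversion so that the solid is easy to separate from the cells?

Keep those five grams out of the reactors and let the product nucleate on its own. Seeding would flatten the peak in dissolved product, which normally promises bigger crystals. In E. coli broth, however, either pure or crude seed can give a solid that blocks the filter, with no extra titer and no escape from the initial fall in respiration. The evidence is limited and qualitative, and your host may differ, so treat the figures below as starting points.

Grow the cells in defined salts medium at pH 7, where only the product is poorly soluble. Once the enzymes are expressed and OD600 is 50–75, supply ferulic acid at about 5 mM/h and tyramine at 5.5 mM/h, holding 22–28 °C.

Dissolved product may climb to nearly ten times its solubility before settling near 0.2 mM. Leave it alone. Carbon transfer rate may roughly halve and then return within several hours. If it stays down while substrate builds up, the cells are failing. Early on, that calls for a slower feed, and late in the run it calls for harvest.

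At each sampling, measure the supernatant and a portion of whole broth dissolved in pH 11 buffer. Subtract dissolved from total product to get the amount of solid.

Filter on harvest day, under vacuum, through 16–40 µm sintered glass, and confirm that your cells pass through. More than two days at 4 °C makes filtration much harder. Rinse the cake once or twice with 30–50 mL of 2% HCl, then dry it. Measure product lost in the filtrate, and determine purity on a weighed sample as well as by peak area.

Only if this fails should you try small doses, sieved seeds or late addition, all of which are unproven. Keep the second vessel unseeded, and choose by filtration time and recovery.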